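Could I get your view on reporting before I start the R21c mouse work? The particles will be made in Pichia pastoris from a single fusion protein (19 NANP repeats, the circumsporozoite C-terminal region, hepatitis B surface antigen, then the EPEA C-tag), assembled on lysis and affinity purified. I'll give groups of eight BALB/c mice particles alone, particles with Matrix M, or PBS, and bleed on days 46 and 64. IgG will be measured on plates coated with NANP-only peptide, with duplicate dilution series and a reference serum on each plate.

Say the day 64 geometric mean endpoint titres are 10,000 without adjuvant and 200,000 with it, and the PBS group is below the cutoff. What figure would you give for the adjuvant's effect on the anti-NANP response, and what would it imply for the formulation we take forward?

So, 200,000 over 10,000 is 20, and the negative PBS group shows that the signal depends on immunisation. EPEA is on every subunit, so could antibodies to the tag be inflating that? They would have to bind your plates, and a NANP-only peptide has no EPEA. A four-residue tag is also unlikely to divert much of the response from 19 repeats, and both vaccine groups get identical particles anyway.

I'd report a 20-fold increase in geometric mean anti-NANP IgG titre at day 64, about 1.3 log10, with a 95% confidence interval from the individual mice's log titres. On those antibody results, take R21c with Matrix M forward.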